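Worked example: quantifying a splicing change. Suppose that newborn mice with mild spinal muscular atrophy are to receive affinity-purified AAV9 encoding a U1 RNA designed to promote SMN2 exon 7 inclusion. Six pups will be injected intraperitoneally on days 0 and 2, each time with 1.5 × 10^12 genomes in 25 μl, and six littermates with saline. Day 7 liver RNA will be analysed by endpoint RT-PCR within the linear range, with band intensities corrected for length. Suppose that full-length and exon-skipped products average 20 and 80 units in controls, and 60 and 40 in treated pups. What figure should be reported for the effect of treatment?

Let's begin with the fraction of transcripts containing exon 7. We have 20 out of 100 in controls and 60 out of 100 after treatment. Both products come from the same reaction, so RNA input and loading cancel, and the longer band's extra staining has already been corrected. Unequal amplification would not cancel exactly, but the products differ by only 54 bases and we are in the linear range, so any remaining bias should be small beside this shift.

Next we ask what else separates the groups. Treated pups receive capsid, vector DNA and extra U1 RNA, while controls receive saline. Could those alone change splicing? To explain the result, they would have to triple inclusion. Ordinary U1 is already very abundant and recognizes this exon poorly, and there is little reason to expect purified AAV to improve its recognition that much. A scrambled-U1 vector would formally establish sequence specificity, but we don't need it to measure the effect of this treatment against saline.

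We should report that exon 7 inclusion in day 7 liver rose from 20% to 60%, an increase of 40 percentage points, or threefold. We calculate inclusion for each pup and give the confidence interval for the group difference. The full-length to skipped ratio rises sixfold, from 0.25 to 1.5, but that is the change in odds and should not be presented as the fold increase in inclusion.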